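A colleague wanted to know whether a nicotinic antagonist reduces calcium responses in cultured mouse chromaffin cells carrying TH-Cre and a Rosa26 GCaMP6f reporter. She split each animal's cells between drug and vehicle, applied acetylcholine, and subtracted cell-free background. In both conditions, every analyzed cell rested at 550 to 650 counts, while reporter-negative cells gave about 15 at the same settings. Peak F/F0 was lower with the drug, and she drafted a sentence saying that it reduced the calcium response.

Her analysis holds. A small ratio can mislead when a cell expresses so little GCaMP6f that autofluorescence makes up much of its baseline, as can happen with uneven TH-Cre labeling. The measured rise above 1 is then scaled by G/(G + A), where G is resting indicator fluorescence and A is autofluorescence. The warning sign is a set of barely visible cells with small ratios and normal kinetics.

Her cells are similarly bright in both conditions, and about forty times brighter than reporter-negative cells. The indicator therefore supplies roughly 97 to 98% of every baseline. Expression cancels well, and the remaining bias is too small and too evenly shared to create the difference.

She should go ahead by dividing each background-subtracted trace by its prestimulus mean, taking the peak, and averaging the peaks for each condition within each animal. She can then compare drug with vehicle as paired values across animals. If that comparison supports the decrease, her sentence can stand as written.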